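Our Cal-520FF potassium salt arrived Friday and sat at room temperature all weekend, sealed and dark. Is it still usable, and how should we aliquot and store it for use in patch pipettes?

Yes, it should be fine. The dry potassium salt tolerates a few days at room temperature when sealed and dark, and these dyes routinely ship that way. Keep it at −20 °C with desiccant until you need it, and let the vial warm fully before opening so moisture doesn't condense inside.

Spin the powder down and dissolve it in ultrapure water at 10 mM, calculating the volume from the molecular weight on your vial or datasheet. The salt is water soluble, so you don't need DMSO or Pluronic. Use clean plasticware, since glass can contribute calcium. Split it into aliquots of 2 to 5 µL in small, tightly capped tubes, and store them dark at −20 °C, or at −80 °C if you have space. They should keep for several months. Tiny volumes can dry out in storage, so bag the tubes and avoid a frost-free freezer.

On the day, add internal directly to one aliquot. A usual working concentration is 200 to 500 µM, and 3 µL of stock plus 97 µL of internal gives 300 µM. That dilutes the internal by 3%, so check the osmolarity or make it slightly concentrated. Leave out EGTA and BAPTA if you want minimally buffered transients. Pass the mixture through a low-volume 0.2 µm spin filter, keep it on ice in the dark, and discard leftovers at the end of the day.

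Cal-520FF has a low affinity, with a Kd around 10 µM, so it is very dim at rest and single-spike signals can be small. Don't mistake that for weekend damage. Adding 20 to 50 µM Alexa 594 makes the dendrites much easier to find, and allow 20 to 30 minutes for filling. For reassurance, compare a drop of diluted dye containing 1 mM EGTA with one containing 1 mM calcium. The calcium drop should be many times brighter.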